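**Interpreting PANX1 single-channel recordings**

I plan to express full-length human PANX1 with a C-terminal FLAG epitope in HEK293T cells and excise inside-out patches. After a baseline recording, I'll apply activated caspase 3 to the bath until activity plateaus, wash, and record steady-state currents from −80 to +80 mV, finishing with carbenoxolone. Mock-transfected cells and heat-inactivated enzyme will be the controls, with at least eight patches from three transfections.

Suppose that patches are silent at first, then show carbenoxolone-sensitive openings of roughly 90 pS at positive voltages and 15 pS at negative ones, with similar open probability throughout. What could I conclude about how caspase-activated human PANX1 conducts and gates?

The channel reaches the membrane with a FLAG epitope on every subunit, so the first concern is whether the tag changes the properties being measured. Excision exposes the cytoplasmic face to the bath, where caspase 3 cuts after Asp379. The distal tail and its FLAG are released together, and washing removes both these fragments and the enzyme. A cleaved subunit therefore has the same sequence as cleaved native PANX1. The tag could influence trafficking, baseline silence or the speed of activation, but it is absent from the fully cleaved channel.

Some subunits could be left uncut, retaining both tail and tag. This matters because partial cleavage gives smaller, less frequent openings. To distort the result, however, such channels would have to supply much of the activity after digestion to a plateau. That is unlikely with direct access to the enzyme, and roughly 90 pS is consistent with full activation. A stable main amplitude without persistent intermediate levels would reinforce this.

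The current could also pass through another protein, but silent mock and inactive-enzyme controls, together with carbenoxolone block, would make that improbable. Finally, the current becomes a conductance and an open probability. At −80 mV, 15 pS gives about 1.2 pA, assuming reversal near zero, which is resolvable in a quiet patch. Events close to reversal will be lost in noise, so the gating comparison rests on the larger voltages.

The supported conclusion is that caspase 3 converts silent human PANX1 into a channel that stays active after washout, with an outwardly rectifying unitary conductance, about sixfold greater at positive voltages, and essentially voltage-independent gating over the range tested. Under these ionic conditions, rectification arises from conduction through the open pore, and the properties can reasonably be attributed to the naturally cleaved channel.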